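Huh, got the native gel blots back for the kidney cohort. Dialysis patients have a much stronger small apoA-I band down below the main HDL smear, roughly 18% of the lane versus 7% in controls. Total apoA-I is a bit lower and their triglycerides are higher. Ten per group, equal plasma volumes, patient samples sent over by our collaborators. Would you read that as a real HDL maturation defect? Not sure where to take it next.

It's probably real, but I wouldn't call it a maturation defect yet. The band is likely pre-beta-1 HDL or lipid-poor apoA-I, which is known to accumulate in kidney failure. Low LCAT activity is the leading explanation, though triglyceride-driven remodeling and reduced renal clearance also raise it. Slightly lower total apoA-I can't explain a rise from 7% to 18%.

The catch is that the patient samples came from elsewhere, and this band is sensitive to handling. Ask your collaborators about tube type, time to spinning, storage and thaws, and especially whether blood was drawn before dialysis heparin, which releases lipases that keep working in the tube.

The cleanest check is five or so fresh patients, drawn before heparin, alongside controls at the same site, with EDTA blood iced, spun promptly and frozen identically. If that's impossible, put control plasma through their procedure. Include a dilution series, since a saturated HDL smear inflates the small band's share.

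If the difference holds, confirm pre-beta mobility on a 2D gel, then measure LCAT activity and the free to total cholesterol ratio. Also incubate plasma at 37°C for one to two hours with and without the LCAT inhibitor DTNB. Slower LCAT-dependent loss of the band in patients would support a maturation defect, while normal conversion points toward remodeling or clearance, which triglyceride-matched controls would help separate.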